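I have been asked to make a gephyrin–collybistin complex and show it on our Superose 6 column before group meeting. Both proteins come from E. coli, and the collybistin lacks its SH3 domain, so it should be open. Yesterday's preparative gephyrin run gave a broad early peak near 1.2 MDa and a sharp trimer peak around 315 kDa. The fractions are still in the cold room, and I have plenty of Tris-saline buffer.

My biggest decision is which tubes to pool. The trimers look best, but in plain buffer they and collybistin will elute separately, even with SH3 removed. Assembly probably needs E-domain dimerization, which trimers suppress. I will therefore save the 1.2 MDa material as its own pool.

The other thing that matters is lipid, so I will dissolve dried Folch fraction I in buffer with 1% dodecyl maltoside (DDM) and try each pool with and without it. Proteins and lipid go in at about 17 µM each. After 30 minutes on ice and a spin, I will run them in reducing Tris, pH 7.5, with 150 mM NaCl, plus 0.01% DDM for lipid samples.

I am looking for both proteins in the void, apparently above 5 MDa. The early pool should get there unaided, trimers should need lipid, and the early pool with lipid should yield most. I will compare void heights and gel bands, and run each protein alone with micelles, since lipid itself shifts collybistin. I cannot claim a true mass or stoichiometry from this.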